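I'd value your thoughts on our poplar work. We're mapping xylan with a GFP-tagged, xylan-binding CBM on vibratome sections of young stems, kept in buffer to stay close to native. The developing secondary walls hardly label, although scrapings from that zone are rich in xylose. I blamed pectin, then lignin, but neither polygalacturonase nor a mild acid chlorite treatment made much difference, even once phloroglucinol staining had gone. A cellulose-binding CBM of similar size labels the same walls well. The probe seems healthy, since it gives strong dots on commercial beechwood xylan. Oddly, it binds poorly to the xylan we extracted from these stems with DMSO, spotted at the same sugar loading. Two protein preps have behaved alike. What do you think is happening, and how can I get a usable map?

My best bet is that acetyl groups on the xylan are blocking your CBM. Poplar xylan carries acetate on roughly half its xylose residues, and both your fresh sections and DMSO extraction preserve it. Commercial beechwood xylan is normally alkali extracted, which strips it off. That explains why even your isolated xylan binds poorly.

The quickest test is on the blot. Treat some DMSO extract with 0.1 M NaOH for an hour at room temperature, neutralize, and spot it beside untreated extract and beechwood xylan at matched sugar and salt loadings. Acetylated xylan may also wash off nitrocellulose more readily, so confirm any gain on sections.

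For the map, give sections 0.1 M sodium carbonate, about pH 11.4, for one to two hours at room temperature. If labeling stays weak, try 50 to 100 mM NaOH for 30 to 60 minutes. Rinse until neutral, then block and label as usual, since residual alkali can upset the probe. Use the mildest treatment at which signal levels off, because stronger alkali extracts xylan. Image neighboring untreated sections at identical settings, and include a treated section without probe, as alkali can change autofluorescence. Loss of the new signal after xylanase digestion will confirm that it is xylan.

To stay closer to native, use an acetyl xylan esterase instead. Deacetylation may be incomplete, but a gain is more specific evidence for acetate. Either way, keep the paired images, since one shows what was originally accessible and the other comes closer to the full distribution.

If the dots recover but sections do not, tight packing of xylan against cellulose is the next suspect. Try a short series from 0.1 to 1 M KOH, watching for xylan loss. Should that fail, use LM11 on deacetylated sections, or LM28 for glucuronoxylan.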